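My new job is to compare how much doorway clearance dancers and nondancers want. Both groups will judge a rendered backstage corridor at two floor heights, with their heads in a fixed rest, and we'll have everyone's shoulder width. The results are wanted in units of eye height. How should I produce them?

Build might differ between the groups, but the shoulder measurements let me allow for that. What bothers me is the unit, which is meant to describe the viewer's experience and is easiest to copy from a settings file. An assumed yardstick passes its errors to everything measured with it.

Here camera height minus floor rise would be that yardstick. For unknown reasons, perceived eye level can be well above or below the vanishing point, and can rise with the floor. Subtraction would then overstate the height lost, and I'd read the inflated ratio as a wish for more clearance.

I'll finish each session by having the person set a horizontal line to their apparent eye level, in the same posture, six times per scene, alternating top and bottom starts. Subjective height is hD/d, where h runs on screen from that scene's doorway base to the mean setting, D is simulated doorway distance and d is screen distance. Each critical width gets divided by its matching height, and both groups' tables will carry subjective and geometric ratios.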